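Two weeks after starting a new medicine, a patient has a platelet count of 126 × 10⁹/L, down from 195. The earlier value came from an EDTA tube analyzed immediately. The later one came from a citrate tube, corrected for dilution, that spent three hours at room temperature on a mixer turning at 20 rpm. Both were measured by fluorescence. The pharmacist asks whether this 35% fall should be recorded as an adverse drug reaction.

1. How does a reading like 126 arise?

Platelets in citrate gradually stick together, and clumped platelets drop out of the count even with fluorescence. Gentle, continuous rotation roughly doubles the three-hour loss to about 30%, well beyond the 10–20% commonly assumed.

2. How much of the fall is left for the medicine to explain?

Possibly none is left. Dividing the result by one minus the loss gives 126 / 0.70 = 180, which is probably normal. Fresh citrate can also read about 10% below EDTA, so this is compatible with an unchanged 195. Allowing only 15% would give 148 and cast undue suspicion on the drug.

3. What should happen before a reaction is recorded?

Report 126 with the estimate marked as approximate, and promptly count a fresh sample. The correction has limited support and varies by person, so it cannot exclude a real fall. EDTA matches the baseline and changes very little on a mixer. Magnesium sulfate is a fallback if kept upright and still, but it loses about as much as citrate when rotated for three hours.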